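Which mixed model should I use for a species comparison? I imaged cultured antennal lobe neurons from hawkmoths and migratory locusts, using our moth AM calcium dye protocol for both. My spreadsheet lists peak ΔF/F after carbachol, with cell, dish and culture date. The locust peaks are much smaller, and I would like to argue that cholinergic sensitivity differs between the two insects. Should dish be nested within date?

First confirm that your dye reports cytosolic calcium in the locust cells. Load spare dishes of each species and add 5 µM calcimycin, at the start in some and after a full session in others. As an ionophore, it needs no receptors, so small responses point to the indicator, and smaller late ones suggest poor retention.

Cultured migratory locust neurons rapidly trap and eject several widely used AM dyes. That alone could produce your species difference, and neither nesting nor detrending would remove it. This behavior is documented only qualitatively, so inspect your own cells for bright granules and for fading in fields you have not illuminated.

If the dye fails, repeat the recordings with Cal-520 AM. Rinse for 10 minutes in L15 plus 10 mM HEPES at pH 7.3, then load with 8 µM in that medium for 90 minutes at 30 °C. Validate it in both insects and end every run with calcimycin. Calculate 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F), and model that with dish nested within date.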